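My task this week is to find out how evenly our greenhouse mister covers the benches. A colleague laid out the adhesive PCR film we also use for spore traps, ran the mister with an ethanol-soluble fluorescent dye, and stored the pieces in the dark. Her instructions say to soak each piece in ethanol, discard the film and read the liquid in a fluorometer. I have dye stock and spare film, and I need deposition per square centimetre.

Discarding the film makes me pause. If I were after spore DNA, soaking in ethanol and extracting the dried residue could wipe out the qPCR signal, and I would beat the film with beads. Here, however, the target is a dye that dissolves in ethanol and is read in that same liquid. There are no spores to dislodge and no DNA to purify, so I will follow her instructions.

I will measure each piece's area and shake it in a fixed volume of ethanol, in a capped tube shielded from light. Standards will be made in ethanol that has held clean film, which accounts for background fluorescence. As in any tracer assay, I will include a blank and a piece carrying a known dose.

After removing the film, I will read the extracts and dilute any that exceed the linear range. Deposition equals blank-corrected concentration × dilution factor × extract volume / film area. A bench map and the coefficient of variation will show how even the coverage is.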